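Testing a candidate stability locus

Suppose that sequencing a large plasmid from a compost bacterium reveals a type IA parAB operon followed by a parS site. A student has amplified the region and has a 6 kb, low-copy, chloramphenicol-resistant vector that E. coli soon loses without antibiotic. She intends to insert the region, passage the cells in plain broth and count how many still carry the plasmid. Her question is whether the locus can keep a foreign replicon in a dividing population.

Put lacIq on the vector backbone, and place one symmetric, high-affinity lac operator at each end of the complete cassette. The origin, replication genes, marker and any reporter belong outside the operators. Grow the cells without IPTG or other lac inducers.

Direct insertion can mislead because ParB loads at parS and spreads for kilobases. On a small plasmid it may silence replication or resistance genes, so a working cassette appears useless. Terminators do not stop it, and spacers are unreliable. Bound LacI can act as a roadblock, but the host's supply cannot be trusted to keep the operators occupied. With operators alone, most cells may lose a plasmid that most would keep with lacIq.

Compare empty and cassette-bearing vectors, each with and without lacIq, in three independent cultures. At 0, 20 and 40 generations, divide plasmid-bearing colonies by all colonies on nonselective plates. Check copy number by qPCR. Stabilization only with lacIq suggests that spreading hid partition activity. The evidence for this design is narrow and the mechanism inferred, so repeat these controls in every host.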